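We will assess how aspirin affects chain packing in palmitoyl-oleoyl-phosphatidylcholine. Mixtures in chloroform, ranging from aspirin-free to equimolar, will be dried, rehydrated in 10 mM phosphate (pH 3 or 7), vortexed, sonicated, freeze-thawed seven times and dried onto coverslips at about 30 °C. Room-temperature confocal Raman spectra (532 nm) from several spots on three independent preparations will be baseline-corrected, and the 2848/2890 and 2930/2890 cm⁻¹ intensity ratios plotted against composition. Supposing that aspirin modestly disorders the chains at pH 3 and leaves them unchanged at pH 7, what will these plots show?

The 2848/2890 ratio should rise modestly with aspirin at pH 3 and stay about flat at pH 7. The 2930/2890 ratio, however, is likely to drift upward at both pH values, more steeply at pH 3, so it could suggest disorder at pH 7 where there is none.

Disorder weakens the methylene band near 2890 cm⁻¹ relative to those near 2848 and 2930 cm⁻¹, raising both ratios. Aspirin also has its own methyl stretch near 2940 cm⁻¹, whether or not it is ionised, and drying leaves all of the added drug on the coverslip. At equimolar composition it supplies only three aliphatic C–H bonds against about 80 from the lipid, but their signal is concentrated close to one of our measuring points. As a rough estimate, it could add several percent or more at 2930 cm⁻¹. That is comparable to a modest packing change, grows with dose in the same way, and survives baseline correction. Aspirin contributes little at 2848 or 2890 cm⁻¹.

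We will therefore use 2848/2890 as the main measure of packing. We will also record lipid-free aspirin prepared at each pH, scale its spectrum to the aromatic ring band near 1605 cm⁻¹ in each mixture, and subtract it before recalculating the ratios. After that correction, both plots should rise at pH 3 and be level at pH 7.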